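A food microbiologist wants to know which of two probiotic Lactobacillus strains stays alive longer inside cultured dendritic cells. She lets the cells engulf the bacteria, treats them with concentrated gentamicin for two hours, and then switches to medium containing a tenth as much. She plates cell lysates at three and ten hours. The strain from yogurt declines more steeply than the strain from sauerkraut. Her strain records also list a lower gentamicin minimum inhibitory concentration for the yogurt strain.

**Question 1. Why can she not yet conclude that dendritic cells kill the yogurt strain faster?**

Dendritic cells continually drink their medium, including its gentamicin. Over seven hours, even a weak dose may reach engulfed bacteria and harm the more susceptible strain most. That alone could produce her result. The size of the effect in this system is uncertain, so she must test it.

**Question 2. How should she repeat the experiment?**

Above all, she should remove the antibiotic after the two-hour kill. She washes three times with warm drug-free medium, lyses baseline wells, and incubates the others without any antibiotic, including penicillin and streptomycin. Survival is the ten-hour count divided by the baseline count. If the gap appears only in parallel wells that keep gentamicin, she should distrust it.

**Question 3. How will she know that bacteria growing outside the cells are not inflating her counts?**

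She plates supernatant after washing, midway, and just before lysis. Its count per well should stay small beside the lysate count. Otherwise, she improves the kill and washes, changes the medium periodically, or finishes earlier.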